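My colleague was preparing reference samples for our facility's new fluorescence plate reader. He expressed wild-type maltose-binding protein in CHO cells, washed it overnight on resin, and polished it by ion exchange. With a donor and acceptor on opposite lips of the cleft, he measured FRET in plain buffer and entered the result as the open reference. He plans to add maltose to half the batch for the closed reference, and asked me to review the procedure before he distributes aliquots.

The entry marked open has not been verified. MBP made in mammalian cells can retain what seems to be a cellular ligand despite this much purification. Both sets of aliquots could therefore be closed, making a good instrument look insensitive. The evidence is slight and concerns HEK293T cells, so for CHO cells this is a possibility to test.

He should first titrate maltose into one aliquot, correcting donor quenching against protein without an acceptor site. A second pair behind the hinge should lose FRET as the cleft pair gains it. If both changes level off near their predicted sizes, the batch is usable as it stands.

If both pairs stay at closed values, further washing is unlikely to help. He should introduce W340A to loosen binding and repeat the titration. That mutant's Kd is around 280 µM, so the closed reference needs 10 mM maltose, giving 10/(0.28 + 10), or 97% occupancy. Should the native pocket be essential, he can try bacterial expression or refolding, subject to the same check.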